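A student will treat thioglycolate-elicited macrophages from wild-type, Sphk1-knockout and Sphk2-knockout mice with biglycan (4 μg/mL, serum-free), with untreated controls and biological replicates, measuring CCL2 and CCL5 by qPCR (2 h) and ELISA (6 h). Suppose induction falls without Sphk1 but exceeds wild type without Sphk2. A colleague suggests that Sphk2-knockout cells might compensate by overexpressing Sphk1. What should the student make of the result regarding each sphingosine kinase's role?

Let's draw both kinases feeding into the same product, sphingosine-1-phosphate, with Sphk1 linked onward to inflammatory signalling and the chemokines. Removing Sphk1 lowers induction, so we have reasonable evidence that it contributes to the response. Compensation by Sphk2 would, if anything, make us underestimate that contribution.

For Sphk2, we can draw two explanations. It might normally restrain chemokine production, so that deleting it releases a brake. Alternatively, cells that have always lacked it might make more Sphk1, which we have just identified as a positive contributor. Both explanations predict more mRNA at two hours and more protein at six. Untreated controls cannot separate them, because extra Sphk1 might have little effect until biglycan arrives.

How seriously should we take the second explanation? The enzymes share a substrate, Sphk1 expression is readily inducible, and the knockout has had a lifetime to adjust. Sphk2-null mice also have raised circulating sphingosine-1-phosphate, which does not prove compensation in macrophages but shows that the deletion does more than subtract product. If Sphk1 limits the response, a rise of roughly twofold could plausibly explain a moderate overshoot. The colleague's suggestion is therefore credible in both direction and size, and I would favour it as our working explanation.

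We should conclude that Sphk1 promotes biglycan-induced CCL2 and CCL5, and that Sphk2 is dispensable for induction in these knockout cells. We cannot yet call Sphk2 a negative regulator. The student should measure Sphk1 mRNA and protein or activity in wild-type and Sphk2-null cells, with and without biglycan. If it is elevated, we reduce it to wild-type levels by partial knockdown and see whether the overshoot disappears, since complete inhibition could suppress the response under either explanation. An overshoot that survives this correction, and also follows acute Sphk2 depletion without a rise in Sphk1, would support an independent restraining role.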